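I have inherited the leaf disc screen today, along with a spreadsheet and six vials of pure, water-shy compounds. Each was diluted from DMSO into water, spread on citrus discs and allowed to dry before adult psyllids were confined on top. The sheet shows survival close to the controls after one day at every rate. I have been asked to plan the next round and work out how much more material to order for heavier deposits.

Counts like these arise only after a chain of events: the liquid wets a waxy leaf, leaves a deposit, and that deposit enters a waxy insect. A dissolved compound can still fail along the way, and these mixtures contained no surfactant. Heavier deposits could waste material while hiding a large effect.

So I will hold the order and repeat the existing rates, diluting each stock into water containing 0.01% Tween-80. DMSO will stay at about 0.1% everywhere. Alongside, I will run the same rates without Tween, giving each set its own vehicle control.

Once the discs dry, I will confine the insects to the treated surface and score intoxication and death separately at 24, 48 and 72 hours, since residues may need two days to kill. I want control deaths below 10%, and will correct the treated proportion dead, T, against the control, C, as (T − C)/(1 − C).

Better spreading is only the probable mechanism, and few compounds have been examined, so my paired discs must decide. Activity only with Tween implicates formulation. If both sets fail, I will try other adjuvants or higher rates.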